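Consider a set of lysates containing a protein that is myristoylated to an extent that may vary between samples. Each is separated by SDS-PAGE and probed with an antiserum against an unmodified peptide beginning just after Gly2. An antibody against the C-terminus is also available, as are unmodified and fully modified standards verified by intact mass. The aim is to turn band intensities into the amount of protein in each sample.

Reading serum intensity as amount assumes that both forms are detected equally. Yet a neighboring myristate can nearly abolish recognition, despite denaturation, polyclonality and an immunogen that excludes Gly2. The modified form therefore needs its own detection efficiency.

Let T be total protein, u the unmodified fraction, and r the response of modified relative to unmodified protein. If signals add linearly, the serum gives P = aT[u + r(1 − u)]. The C-terminal antibody gives C = bT, where a and b are constants.

Dividing P by C cancels T. Normalizing to the same ratio for the unmodified standard cancels a/b, leaving R = u + r(1 − u). The fully modified standard has u = 0, so its normalized ratio supplies r. Rearranging gives u = (R − r)/(1 − r).

When r is near one, the serum measures total protein and cannot resolve u. When r is near zero, it reports only unmodified protein, and totals must come from C.

This model extends sparse, qualitative evidence. Measure r for your serum using dilutions in the linear range, and test the formula with known mixtures.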